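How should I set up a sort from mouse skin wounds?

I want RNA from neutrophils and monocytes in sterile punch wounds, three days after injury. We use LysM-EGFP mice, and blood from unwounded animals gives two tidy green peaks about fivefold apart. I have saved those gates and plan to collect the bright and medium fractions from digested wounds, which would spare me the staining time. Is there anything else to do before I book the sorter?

Your gates come from resting blood, but your cells will come from inflamed skin. EGFP in this line follows lysozyme promoter activity, which can vary with activation and maturity. In spleens with established Listeria infection, the usual gap closes and the neutrophil and inflammatory monocyte histograms largely overlap. That evidence is narrow and does not tell us what wounds do, so run a stained pilot before trusting brightness.

1. Collect day-three wounds, plus skin and blood from unwounded reporter mice. Digest the skin samples alike and acquire everything at the same settings. Healthy skin contains few neutrophils, so the blood is a useful extra reference.

2. Identify the cells with the green channel hidden. This matters most, because gates drawn on EGFP will always appear to differ in EGFP. Within live CD11b-positive singlets, take Ly6G-positive, Ly6C-intermediate cells as neutrophils and Ly6G-negative, Ly6C-high cells as inflammatory monocytes.

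3. For each animal, divide the neutrophils' median EGFP by that of the monocytes. See whether your fivefold ratio has slipped toward one.

4. Put both EGFP histograms on the same bins, normalize each to a total of one, and add the lower value from every bin. If the populations are equally common, even the best brightness gate misassigns a fraction equal to half that sum.

5. Confirm that the resting cells separate and that the antibodies still resolve both wound populations. If so, merged green peaks are probably real. Then see which population left its baseline. Brighter monocytes would contaminate your neutrophil tube, whereas dimmer neutrophils would land in your monocyte tube.

If the wound populations stay well apart, you can sort on gates drawn from that pilot. If they overlap substantially, sort on the antibodies. Anything collected by green signal alone would then have to be called myelomonocytic, and its transcripts could not be credited to either cell type.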